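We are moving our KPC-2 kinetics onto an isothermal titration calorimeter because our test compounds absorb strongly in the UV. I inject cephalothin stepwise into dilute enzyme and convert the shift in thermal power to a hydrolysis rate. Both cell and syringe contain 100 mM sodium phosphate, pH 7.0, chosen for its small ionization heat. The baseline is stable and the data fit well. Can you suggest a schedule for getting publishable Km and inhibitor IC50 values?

Spend your first session on the buffer. Phosphate competitively inhibits KPC-2 with a Ki of about 7 mM, whichever instrument reports the rate. At 100 mM, expect Km and IC50 to be inflated severalfold or more, with no warning from the fit.

First, dialyze the enzyme into 10 mM HEPES and 150 mM NaCl, pH 7.0, leaving less than 0.5 mM phosphate. Dissolve substrate and compounds in the dialysate, recheck their pH, and include 0.1 mg/mL BSA on both sides. Hydrolysis releases acid, so confirm that the pH holds through a run. Avoid solving drift with concentrated HEPES, which also increases Km.

Next, titrate in 10, 30 and 100 mM of each buffer, with NaCl added to give identical ionic strength. Measure the apparent reaction enthalpy in each solution, since buffer protonation contributes to the heat. Fit each series to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] as buffer concentration. A competing buffer shifts Km upward and leaves kcat nearly constant.

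Finally, measure the inhibitors in dilute HEPES and publish the complete buffer composition with your values.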